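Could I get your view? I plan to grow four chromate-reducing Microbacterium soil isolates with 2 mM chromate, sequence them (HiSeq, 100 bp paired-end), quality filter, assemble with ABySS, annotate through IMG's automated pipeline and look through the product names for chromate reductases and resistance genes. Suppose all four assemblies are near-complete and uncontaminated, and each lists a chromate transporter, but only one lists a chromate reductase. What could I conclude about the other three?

I start with what a product name responds to: similarity to a database entry or protein family, filtered through the pipeline's naming rules. It does not measure what the protein does to chromate. Could the genes simply be missing from the assemblies? Short reads break at repeats, but losing the relevant gene from three near-complete genomes seems unlikely.

Naming worries me much more. Known soluble chromate reductases are largely flavoproteins with other jobs, including ChrR/YieF-type quinone reductases, NfsA-type nitroreductases and old yellow enzymes. Many characterised examples come from bacteria distant from Microbacterium, so a working homologue could easily be called "NADPH-dependent FMN reductase" or just "oxidoreductase". A small difference in database match could give one isolate the specific name and leave its counterparts with generic ones. That is enough to produce the whole pattern, and I think it likely here.

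What would I see if the three really had no such enzyme? I would see the same list, with a transporter and no named reductase, so this search cannot separate the possibilities. The transporter does not help, because ChrA exports chromate without reducing it. Reduction could also proceed through cellular thiols or other metabolites, and even the one named reductase is only a prediction.

I would conclude only that the other three have no gene annotated under that name. They reduce chromate and probably carry candidate reductases under generic labels. I would search their proteins and translated assemblies with characterised ChrR, YieF, NfsA and old yellow enzyme sequences, plus the hit from the fourth isolate, then check domain profiles, flavin-binding motifs and neighbouring genes. NAD(P)H-dependent Cr(VI) loss in extracts, compared with boiled extracts, would support an enzymatic route, while assigning it to a gene would take a knockout or an assay of the expressed protein.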